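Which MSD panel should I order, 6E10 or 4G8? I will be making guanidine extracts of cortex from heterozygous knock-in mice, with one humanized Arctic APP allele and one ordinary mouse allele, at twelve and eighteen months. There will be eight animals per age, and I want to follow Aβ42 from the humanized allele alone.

You are choosing between antibodies when a mutation falls in the site of one, and epitope maps are poor guides to sensitivity in that position. Binding can persist, and other properties of the assay matter too. Indeed, 4G8 may outperform 6E10 in young Arctic homozygotes, although its site is the mutated one, so dismissing it there could cost you measurable samples.

That argument applies only when both antibodies measure the thing you want. Your heterozygotes also make mouse Aβ, which 4G8 recognizes and would add to the signal, however sensitive it was. By contrast, 6E10 binds a region where the species differ and strongly prefers the human form. Follow the map and order 6E10.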